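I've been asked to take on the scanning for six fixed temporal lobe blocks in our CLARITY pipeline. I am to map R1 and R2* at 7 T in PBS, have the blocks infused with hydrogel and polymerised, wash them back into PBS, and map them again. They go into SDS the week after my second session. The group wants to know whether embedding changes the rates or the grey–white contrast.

Do I need more than two states? The trouble I remember with CLARITY relaxometry comes when contrast lost after SDS is credited to lipids. Cleared tissue also swells, as much as threefold, and some contrast comes back when it is shrunk in 47.5% thiodiethanol. For that question I would scan the shrunken state as well and avoid quoting a lipid fraction.

But both my sessions fall before the detergent. Nothing will have been cleared, and I am assigning no loss to lipids. Whatever embedding does to these blocks is the very effect I've been asked to measure. Another solvent would add a change nobody is asking about.

So the ordinary paired comparison is right. I'll let the blocks equilibrate fully in PBS, use the same temperature and sequences on both days, and draw matching grey and white regions. A repeat acquisition will give me the measurement variation. Then I'll report the change in each rate, and in each grey–white difference, as the effect of embedding. I'm booking the two sessions.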